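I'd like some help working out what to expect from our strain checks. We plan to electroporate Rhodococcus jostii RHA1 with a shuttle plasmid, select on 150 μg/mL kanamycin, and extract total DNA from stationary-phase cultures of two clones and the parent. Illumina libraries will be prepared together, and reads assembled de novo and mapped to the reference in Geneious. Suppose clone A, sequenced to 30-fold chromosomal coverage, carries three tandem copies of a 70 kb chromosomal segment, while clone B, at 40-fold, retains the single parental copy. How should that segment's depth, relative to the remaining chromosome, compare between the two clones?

Let's draw the reference with one copy of the segment, then clone A with three. Fragments from all three copies map onto that one reference interval, so its depth rises in proportion to copy number. Dividing by each clone's own depth over the remaining chromosome removes the difference in sequencing effort. We leave the shuttle plasmid and RHA1's native plasmids out of that baseline.

Could uneven coverage blur the comparison? RHA1 is GC-rich, and library preparation can distort local depth, while ongoing replication can enrich sequence near the origin. To hide our signal, though, these would have to produce a nearly threefold difference between clones across the same 70 kb. Stationary-phase cultures should have little replication gradient, libraries prepared together should share most of their GC bias, and we are averaging over many thousands of reads. The parent also shows us any bias particular to that region.

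Could the assembler collapse the repeats? It probably will, because short reads cannot span a 70 kb unit, so the de novo assembly may show only one copy in A. That does not remove any reads from the reference mapping, however. With a single matching interval in the reference, they still pile up there, and any short repeated elements inside it should barely move the median depth.

We should therefore see about 90-fold depth over the segment in clone A against its 30-fold background, a ratio near 3, and about 40-fold against 40-fold in clone B, a ratio near 1, like the parent. The segment's relative depth will be about three times higher in A than in B. In Geneious, A should show a raised 70 kb plateau with fairly sharp edges, while B stays level across the same region.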